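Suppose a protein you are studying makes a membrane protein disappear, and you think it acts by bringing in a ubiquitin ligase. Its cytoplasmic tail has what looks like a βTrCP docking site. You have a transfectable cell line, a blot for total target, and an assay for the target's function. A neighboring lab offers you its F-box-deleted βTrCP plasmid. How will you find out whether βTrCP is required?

A target can depend on βTrCP and still show no rescue with that plasmid at any dose you test, even as a control substrate recovers. The evidence comes from a single adaptor, and neither the cause nor the frequency is settled. Still, it means that a negative result needs a genetic check.

Begin by defining your measure as the readout without adaptor divided by the readout with adaptor. Work it out afresh for every treatment and line, because the construct alone may cut your signal by half or more. One means that the adaptor does nothing.

Second, apply MLN4924 and, separately, dominant-negative Cullin1. If each rescues, you probably have an SCF ligase.

Third, and this matters most, knock out both βTrCP genes. They can cover for each other, and a knockdown can leave working protein. Antibodies may be unreliable, so sequence every copy, subcloning mixed products. There may be three or more in 293 cells. Should early cuts yield no clones, aim at the WD40 repeats, accepting that some activity might survive.

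Fourth, return each paralog stably, by itself. A ratio that collapses toward one and then climbs back shows that you aren't looking at a peculiar clone. Don't expect the two to be equal, because HIV-1 Vpu disposes of CD4 and tetherin largely through βTrCP2.

Fifth, set your adaptor against its ligase-binding mutant in all these cells. The gap should close without βTrCP and reopen with it. Whatever both still do suggests another mechanism. If the gap stays open, ask what else the mutation broke. Vpu's serine mutant can also lose AP-1 and AP-2 binding, which you can probe by linking it directly to clathrin.

Sixth, carry along a dependent target and an insensitive one, vary your target's abundance, and measure function beside the blot, since recovered protein may not work.

Look elsewhere when a verified double knockout rescues the known target but not yours. And if yours is rescued, you have shown a requirement, while direct ubiquitination remains to be tested.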